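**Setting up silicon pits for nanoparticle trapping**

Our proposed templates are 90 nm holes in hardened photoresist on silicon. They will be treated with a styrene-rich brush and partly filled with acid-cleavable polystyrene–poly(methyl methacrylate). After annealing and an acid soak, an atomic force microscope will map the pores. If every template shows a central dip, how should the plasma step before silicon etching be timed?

These maps arise when a tip traces the mouth left by dissolved PMMA, often without reaching the bottom. In brushed, underfilled 75 nm carbon holes on TEOS oxide, this polymer leaves a buried plug tens of nanometers thick. That isn't established for resist on silicon, but a similar plug would delay or block your etch.

1. Section assembled and brush-only templates for transmission electron microscopy, because a dip cannot prove an open floor.
2. Keep a short clean if only thin brush remains. If both show thick residue, improve the rinse and resection.
3. If only assembled holes do, etch directionally in oxygen for thickness divided by in-hole rate, plus overetch. Check the surviving mask, since resist erodes too.

A trainee asks, "Is that certain to work with our resist?"

No. Oxygen opening followed by pattern transfer works in the carbon templates, but your mask could wear away first. Etch one piece and section it. If the floor is clear and enough mask stands, process the batch. Otherwise, move to a more durable template.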